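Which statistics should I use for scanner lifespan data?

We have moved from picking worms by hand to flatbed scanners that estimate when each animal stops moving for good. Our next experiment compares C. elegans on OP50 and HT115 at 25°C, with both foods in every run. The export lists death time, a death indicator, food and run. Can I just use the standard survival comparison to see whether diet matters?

**Best answer:** Prespecify the generalized Wilcoxon test: `survdiff(Surv(time, dead) ~ food + strata(run), rho = 1)`. It emphasizes early deaths, which diet mainly affects at 25°C. Curves later converge or cross, so the standard logrank test can miss a mean difference of roughly 15%, however precisely you time deaths.

Report logrank too, but bound the effect using the confidence interval for the Kaplan-Meier mean difference, never a logrank p-value. If your scanner protocol sterilizes worms, pilot the timing first, because the evidence comes from fertile animals. Proportional or late effects favor logrank.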